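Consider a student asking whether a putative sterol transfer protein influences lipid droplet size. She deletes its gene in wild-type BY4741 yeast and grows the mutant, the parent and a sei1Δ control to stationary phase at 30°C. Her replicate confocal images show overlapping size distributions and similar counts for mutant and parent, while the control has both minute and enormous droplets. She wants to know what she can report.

She can report no detectable effect under these conditions. Growth at 30°C can conceal defects in yeast that make only steryl esters, whose droplets are so few and small that even seipin loss appears mild. Those strains need 24 hours at 37°C. Her background, however, is wild type and also makes triacylglycerol. Seipin defects are strong in such cells at either temperature, and her control confirms that the assay works. She should present the distributions and counts from her existing cultures, with no need for a warmer repeat.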